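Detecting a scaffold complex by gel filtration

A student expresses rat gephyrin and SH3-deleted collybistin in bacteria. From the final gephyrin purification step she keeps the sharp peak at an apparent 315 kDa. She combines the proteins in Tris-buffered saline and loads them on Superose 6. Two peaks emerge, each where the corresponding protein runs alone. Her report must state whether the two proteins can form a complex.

Gel filtration shows only complexes that survive the run, so separate peaks do not exclude binding. Isolated gephyrin trimers form no such complex in plain buffer, even when collybistin lacks its SH3 domain. The student's choice of peak therefore decided her result.

She should repurify, keeping the higher oligomers near 1.2 MDa as a second pool. She should then incubate each pool with collybistin for 30 minutes on ice, with and without detergent-solubilized brain lipids, using about 17 µM of each component. Either higher oligomers or lipid should bring both proteins into the void, and the combination works best.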